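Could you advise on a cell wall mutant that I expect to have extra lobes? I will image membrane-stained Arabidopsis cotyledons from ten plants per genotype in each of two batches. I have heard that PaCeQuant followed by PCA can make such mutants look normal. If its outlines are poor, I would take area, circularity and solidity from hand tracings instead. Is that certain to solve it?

It is the first thing to try, though hand sampling could bring its own bias toward large cells. PaCeQuant does often report smaller, less lobed cells than diagonal sampling, and a more-lobed mutant can overlap wild type in the PCA.

Code your images, then trace all in-focus cells meeting a corner-to-corner line. Compare circularity (4π × area / perimeter²) and solidity (area / convex hull area) individually, treating plants as replicates. Check both methods against a few fully traced fields per genotype, and switch to the hand sample if it matches them better.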